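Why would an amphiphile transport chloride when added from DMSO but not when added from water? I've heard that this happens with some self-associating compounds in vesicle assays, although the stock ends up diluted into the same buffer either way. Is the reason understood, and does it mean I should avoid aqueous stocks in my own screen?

The cause isn't settled. Leucine- and phenylalanine-derived urea-carboxylate salts produce modest chloride efflux from POPC vesicles when the 5 mM stock is in DMSO. From plain water, the reported outcome is no significant transport by electrode. Aggregation in the stock might affect delivery, but that is conjecture.

Neat DMSO isn't always necessary. The phenylalanine compounds are similarly potent from DMSO and 95:5 water/ethanol in a pH-gradient assay, where the leucine ones yield no measurable EC50 from either. Both types give planar bilayer currents from 1:50 DMSO/buffer. You can't credit the ethanol for the contrast with plain water, because the assay changed too.

Different labs also get different answers, so try it yourself. Make 5 mM stocks of one compound in DMSO, water and 95:5 water/ethanol, and look for solids. Find a dose that works from DMSO, starting at 10 mol% of lipid, then run blank-subtracted triplicates of each on one vesicle batch.

Report solvent and concentration, and give aqueous negatives a second run from DMSO. For your screen, use DMSO until an aqueous stock proves just as good.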